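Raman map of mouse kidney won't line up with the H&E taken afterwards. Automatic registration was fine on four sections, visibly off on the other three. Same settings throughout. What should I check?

Most likely the registration settled on a wrong match in those three. Kidney cortex is repetitive, so a small map can fit plausibly in several places. Click four to six matching landmarks, such as glomeruli and vessels, fit rotation, translation and uniform scale, and see what remains.

- If everything now lines up, the automatic search was the problem. Crop the H&E to the mapped area and refine from your landmark fit.
- If landmarks are hard to find, the Raman image lacks contrast. Remove spikes and fluorescence background, mask bare substrate, and try the 1450 cm⁻¹ band or a principal component image.
- If the pattern is mirrored or stretched along one axis, check export orientation and the x and y step sizes.
- If some areas fit and others don't, the tissue probably moved during staining. Compare with the white light image, mask folds and tears, and try affine, then a gentle spline warp with 10 to 15 landmarks in Fiji's BigWarp.

If the failed maps put tissue on bare slide, check whether the software uses mutual information, which can count that as agreement. If so, and cropping doesn't help, label background in both images and try restricted mutual information, which penalises tissue paired with background.

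If the map has too few features, register the H&E to the Raman microscope's white light image, which shares the map's stage coordinates. Check all seven sections on landmarks left out of the fit, aiming for one or two map pixels of error. Next time, include a tissue edge or large vessel in each map.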